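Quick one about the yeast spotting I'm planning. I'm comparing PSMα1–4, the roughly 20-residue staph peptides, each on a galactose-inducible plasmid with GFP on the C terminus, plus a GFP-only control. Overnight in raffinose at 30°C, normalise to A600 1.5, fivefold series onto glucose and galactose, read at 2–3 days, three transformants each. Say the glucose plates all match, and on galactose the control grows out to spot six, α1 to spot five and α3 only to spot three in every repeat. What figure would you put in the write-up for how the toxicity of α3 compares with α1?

I'll follow the cells first. At A600 1.5, a few microlitres holds roughly 100,000 yeast, so spot three receives about 4,000, spot five 160 and spot six 30. Raffinose leaves the peptides uninduced, and matching glucose plates show that similar viable numbers arrived. The two-step gap therefore arises on galactose and corresponds to 5², or 25-fold.

Next, each cell makes a fusion that is mostly GFP, which can stay soluble, aggregate, enter membranes or be degraded. Different amounts of intact α1 and α3 could plausibly contribute to the gap. That leaves the comparison between constructs valid, but I'd want an anti-GFP blot, including the insoluble fraction, before attributing it to potency per molecule.

Finally, cells become visible growth. A blank spot may contain dead cells or merely slow ones, and modest differences in doubling time compound over three days. Each endpoint is also only resolved to a fivefold step. The consistent ranking is safe, but the number isn't a measure of killing.

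I'd write: “α3–GFP was more toxic than α1–GFP, with growth ending two fivefold dilutions earlier, an approximately 25-fold difference in spotting endpoint, in all three transformants.” I'd give the day of reading and keep that figure tied to the endpoint, avoiding “25 times more toxic”. Relative to GFP alone, the shifts are about fivefold for α1 and 125-fold for α3, both minimum estimates if the control reached the last spot plated.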